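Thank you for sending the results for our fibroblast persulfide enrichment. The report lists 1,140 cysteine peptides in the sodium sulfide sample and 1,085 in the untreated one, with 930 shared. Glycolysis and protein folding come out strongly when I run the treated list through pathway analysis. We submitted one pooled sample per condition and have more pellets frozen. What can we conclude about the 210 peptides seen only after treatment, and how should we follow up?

Treat the 210 as candidates, since one pooled sample per condition cannot show that they responded to sulfide. Another 155 peptides appear only in the untreated sample, so much of the difference could be ordinary sampling variation near the detection limit. The pathway result also needs caution, because glycolytic enzymes and chaperones are abundant and dominate many enrichments.

I would follow up in this order:

1. Check the existing raw data for the 210 precursors in the untreated run, using match between runs or Skyline. Prioritize strong, well-identified signals that are absent or much weaker there, and compare intensities for the 930 shared peptides too.
2. Repeat the pathway analysis with all 1,295 detected peptides, mapped to proteins, as the background.
3. Pilot your treatment against vehicle and a polysulfide positive control, such as 200 µM Na₂S₄ for 30 minutes. Sulfide cannot directly modify reduced thiols, and a brief pulse may raise almost no sites, though results vary between labs. If only polysulfide responds, revisit the sulfide dose and duration before using your pellets.
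4. Process about four independent cultures per condition without pooling, using TMT or DIA. Your frozen pellets will do if they came from separate cultures and were not repeatedly thawed.
5. Keep an input aliquot to correct for protein abundance, and include a control reduced with DTT and cleaned up before labeling to measure background.
6. Use a moderated test with a 5% false discovery rate, then confirm the best five to ten sites by PRM.

Lyse the pellets directly in buffer containing the alkylating reagent, because persulfides are quickly lost after thawing.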